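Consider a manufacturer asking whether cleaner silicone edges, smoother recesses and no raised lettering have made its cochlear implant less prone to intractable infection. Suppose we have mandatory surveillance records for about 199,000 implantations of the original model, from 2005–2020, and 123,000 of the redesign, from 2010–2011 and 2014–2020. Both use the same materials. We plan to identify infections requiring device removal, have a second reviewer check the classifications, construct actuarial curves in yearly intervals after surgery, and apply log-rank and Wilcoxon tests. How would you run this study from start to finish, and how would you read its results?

The comparison most in need of protection is the one across calendar time. The original model alone covers 2005–2009 and 2012–2013, so improvements in surgical practice could flatter the redesign. To create a large difference, though, those years would need much higher infection rates. As a rough illustration, if half the original implants came from years with 30% higher risk, their pooled rate would rise by only 15%. Sterile technique and antibiotic prophylaxis were already routine in 2005, and you have nine overlapping years in which to check this directly.

Unequal follow-up would also inflate the older model's crude infection proportion, since these infections can emerge years after surgery. Your actuarial method handles that, provided you compare at times when both groups still have plenty of devices at risk.

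I would first fix the definition of infection requiring removal, then extract model, implantation date, age, centre, and removal date and reason. Have the second reviewer check ambiguous removals as well as declared infections. Start each device's clock at surgery and censor at removal for other reasons, known death or the study's end. Build the yearly life tables, report cumulative risk with confidence intervals at one, two and five years, and apply both tests. Wilcoxon emphasizes early events, whereas log-rank gives later ones relatively more weight. Finally, estimate the hazard ratio within 2010–2011 and 2014–2020, stratifying by implantation year and allowing for age and centre.

The plan is sound, and even risks of a few per thousand will give hundreds of events. A lower curve for the redesign that persists in the shared years supports the conclusion that it is less prone to intractable infection. A difference that disappears there points to era, while overlapping curves with narrow intervals argue against a worthwhile benefit. Any benefit belongs to the redesign as a whole, since these records cannot separate edges, recesses and lettering.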